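Muscle fibres come out too thin on a diffusion MRI map if the analyst locks water's free diffusivity at too high a value. The water then seems more confined than it is, and the fit narrows the fibres to explain this.

Likewise, fitting one slope to a contrast agent's dilution series forces its potency to be constant. Some peptide-bearing agents gain potency when concentrated, probably by clustering, so the slope overstates their dilute performance. In each case, a false constraint reappears as an error in whatever is estimated.

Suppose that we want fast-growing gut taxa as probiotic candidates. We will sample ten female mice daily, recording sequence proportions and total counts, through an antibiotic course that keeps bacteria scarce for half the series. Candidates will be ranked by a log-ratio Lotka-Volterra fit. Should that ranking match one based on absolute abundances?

Here the constraint is that total load always equals 1, and the fitted coefficients must compensate. Since load multiplies only the interactions, one would expect them to suffer most. Limited mouse evidence says otherwise: perturbation effects agree best between fits, interactions fairly well, and growth rates sometimes not at all, probably because intercepts absorb the omission. The shortlist could be arbitrary.

Before ranking, divide the totals by their mean and take the variance. With half the samples near 0 and half near 2, it is about 1, the level at which relative growth rates should not be interpreted. Multiply proportions by scaled load, refit, and draw provisional candidates from that fit.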